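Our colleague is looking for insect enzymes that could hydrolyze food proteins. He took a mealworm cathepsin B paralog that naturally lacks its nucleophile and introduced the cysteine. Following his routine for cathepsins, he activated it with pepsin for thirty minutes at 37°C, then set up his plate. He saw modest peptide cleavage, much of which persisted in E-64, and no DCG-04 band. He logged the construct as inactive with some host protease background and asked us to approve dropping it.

The starting protein was naturally inactive, so it probably carries other substitutions that the repair left untouched. These may weaken inhibitor or probe binding without preventing catalysis. A revived paralog can also digest itself quickly, so his routine may have consumed much of the enzyme. Dropping it now would be premature.

He should prepare the unmutated parent and the mutant identically, alongside a pepsin-only mock. With the plate ready beforehand, he should activate on pepsin beads at pH 4 and room temperature, sampling closely during the first few minutes. Each sample gets 10 µM pepstatin A, a spin to remove the beads, and an immediate Z-Phe-Arg-AMC assay.

The repair worked if initial rates reproducibly rise with processing and enzyme concentration while parent and mock remain at background. A gel must show surviving, processed parent, and protein digestion in pepstatin should confirm the activity. Comparable cleavage by the parent would support his contamination explanation.

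There is little evidence on how often repaired paralogs behave this way, so he should also test an independent preparation.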